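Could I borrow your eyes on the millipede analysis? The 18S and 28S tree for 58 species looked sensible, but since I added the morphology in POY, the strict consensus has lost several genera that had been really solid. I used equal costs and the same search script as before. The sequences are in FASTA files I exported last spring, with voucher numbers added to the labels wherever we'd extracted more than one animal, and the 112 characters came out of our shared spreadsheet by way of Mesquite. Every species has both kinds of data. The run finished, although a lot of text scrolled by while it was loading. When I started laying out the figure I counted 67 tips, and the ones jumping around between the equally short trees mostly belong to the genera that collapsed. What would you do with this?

I'd fix the taxon names first, since 67 tips for 58 species almost certainly means mismatched labels. POY treats a name with a voucher number as a separate terminal, so DNA-only and morphology-only tips wander and collapse the consensus.

1. Compare sorted name lists from all three files, watching for vouchers, underscores and names changed since spring.
2. Make the labels identical, or use POY's rename command before reading the data. For species with several vouchers, choose one or give each the morphology row.
3. Reload, read the loading messages, and confirm 58 terminals (more if you kept duplicates) before repeating the search.

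If genera still collapse, search longer with ratcheting and fusing, then run morphology alone to look for real conflict. Should the combined tree follow morphology, POY may be shifting unaligned sequences to fit it, so try loading the regions that align by secondary structure as prealigned.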